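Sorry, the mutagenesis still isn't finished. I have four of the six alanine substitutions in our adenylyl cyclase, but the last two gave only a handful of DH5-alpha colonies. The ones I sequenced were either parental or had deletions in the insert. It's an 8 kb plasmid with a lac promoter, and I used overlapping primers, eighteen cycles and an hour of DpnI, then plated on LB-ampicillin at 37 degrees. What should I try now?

Try recovering and plating with 1% glucose at 30 degrees. Deletions suggest that leaky cyclase expression is toxic, and any cAMP it makes can further stimulate the lac promoter. Parental colonies suggest the PCR is also weak, so I'd tackle both together.

1. Transform into a lacIq strain, such as NEB Stable, for tighter repression. Keep glucose in the miniprep cultures, allow plates up to two days, and pick small colonies too.

2. Run 5 microlitres of the PCR on a gel. If there's no 8 kb band, try 10 ng template, 3% DMSO, an annealing gradient and a full extension (about four minutes for Phusion, or at least eight for Pfu-type enzymes). A good band with few colonies points to toxicity or poor competent cells, which a control plasmid will check.

3. Digest with DpnI for two hours and include a no-polymerase control. Similar colony counts mean you're mostly recovering template.

If amplification stays poor, switch to back-to-back primers with Q5 for 25 cycles, then phosphorylate, ligate and treat with DpnI. I'd order those today. If deletions persist, make the changes in a promoterless vector or buy the fragments, then move them into a tightly controlled vector such as pBAD.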